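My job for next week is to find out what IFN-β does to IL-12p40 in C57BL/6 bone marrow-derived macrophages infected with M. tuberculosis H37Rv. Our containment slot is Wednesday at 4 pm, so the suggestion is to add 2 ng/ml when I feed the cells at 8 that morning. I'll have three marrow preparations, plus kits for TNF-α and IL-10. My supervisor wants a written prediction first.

It's tempting to write "more IL-10, hence less p40," but 8 am to 4 pm is an eight-hour pretreatment. With that lead, IFN-β increases p40 in these cells and gives TNF-α a smaller lift. The familiar loss of about two-thirds of the p40 belongs to dosing at infection. IL-10 goes up in both cases, so I can't infer the direction from it.

I need both schedules on the plate. Separate wells will get 2 ng/ml at 8 am and 4 pm, and a 4 am set will cover the 12 h lead. Each gets matching infected vehicle wells, and every well gets the same feeds. I'll move the morning feed to Tuesday so that it can't wash out the earliest dose. Everything is infected at 4 pm and harvested Thursday at 4 pm, and I'll compare each arm with its own vehicle within each preparation.

Priming and reduced IL-10 sensitivity are both possible explanations, and this plate won't distinguish them.

I'll submit this prediction: p40 and TNF-α rise with early dosing and fall with dosing at infection, while IL-10 rises throughout.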